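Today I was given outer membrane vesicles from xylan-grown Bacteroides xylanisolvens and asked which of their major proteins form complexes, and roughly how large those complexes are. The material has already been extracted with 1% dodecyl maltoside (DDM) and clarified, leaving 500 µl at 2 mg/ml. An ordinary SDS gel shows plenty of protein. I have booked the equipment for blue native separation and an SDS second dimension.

It is tempting to add dye and load, but vesicle extracts can streak so badly that no vertical sets of spots emerge. Excess lipid is the suspect, and neither another spin nor a desalting column is likely to remove it. What I most need is a wash before loading, with everything kept cold.

1. I will set aside 100 µl untreated.
2. I will use a 100 kDa regenerated cellulose ultrafilter. DDM micelles are around 70 kDa, so a tighter one would concentrate them along with my complexes.
3. I will add 3.6 ml of native sample buffer containing 0.5% DDM to the remaining 400 µl.
4. I will reduce this to 400 µl in short spins at about 3,000 × g, mixing gently in between and saving the filtrate. Both the dilution and the speed are starting points.
5. I will wash half again, this time using 0.1% DDM.
6. I will remeasure protein and run equal amounts of all three samples. Coomassie G-250 goes in just before loading, at a quarter of the detergent concentration. For 20 µl in nominally 0.5% DDM, that means 0.5 µl of 5% dye.

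I need that comparison because the benefit is known only qualitatively, in one species, and lipid loss was never measured. I will settle on the fewest washes that give compact, aligned spots, including none if the original resolves well. I will also check the filtrate for small proteins and watch for new subcomplexes that suggest dissociation. My masses will be approximate, as the standards are soluble proteins.

If streaking persists or a complex is scarce, I can scale up and layer 3 ml over 9 ml of equal 33%, 40%, 60% and 70% (w/v) glycerol steps containing detergent. After about 46 hours at 40,000 rpm and 8 °C in an SW40 Ti, I would collect 0.5 ml fractions and run those richest in my proteins.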